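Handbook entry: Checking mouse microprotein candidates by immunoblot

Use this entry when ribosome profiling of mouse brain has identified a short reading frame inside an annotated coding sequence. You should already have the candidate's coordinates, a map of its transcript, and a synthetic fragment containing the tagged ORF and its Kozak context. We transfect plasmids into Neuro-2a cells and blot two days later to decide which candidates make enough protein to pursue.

Rejecting a candidate because this fragment gives no band could discard a real microprotein, since ribosomes may skip its start.

1. Also clone it with its complete native leader, whose benefit can outweigh upstream AUGs.
2. Make a third version with those AUGs mutated, because they still repress.
3. Compare protein and mRNA, keeping 3′ sequences identical, to distinguish leader effects from transcript shortage.
4. Judge in plasmid-transfected cells, because the advantage can diminish with mRNA transfection and reverse in extracts.
5. Check candidates individually, since the evidence covers one human gene and many ORFs express well alone.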